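A microscopist would naturally assume that identically stained samples are comparable. Yet the detergent that lets antibodies into Toxoplasma cysts strips a rim protein more readily from old cysts than from young ones, making it seem to move inward with age. Uniform treatment can manufacture a trend when specimens differ in fragility.

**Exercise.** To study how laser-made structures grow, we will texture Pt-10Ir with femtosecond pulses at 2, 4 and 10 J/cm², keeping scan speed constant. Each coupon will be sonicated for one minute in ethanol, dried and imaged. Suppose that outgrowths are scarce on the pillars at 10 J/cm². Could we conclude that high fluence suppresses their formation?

**Solution.** Absence is being judged after a process designed to take material away, and exposed parts usually go first. Fluence corresponds to cyst age, ultrasound to detergent, and outgrowths to the rim protein. They may have formed and then broken off, so the conclusion does not follow.

Near 10 J/cm², a minute's sonication can remove 5–10 µm pieces, lowering charge storage and capacitance while leaving an apparently complete landscape. Count outgrowths before cleaning, then revisit the same sites. If nanoparticles must be cleared, use CO₂ snow, which stabilizes the surface about as well with less damage. Even snow takes pieces up to 2–4 µm, so use the mildest effective spray and record what disappears.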